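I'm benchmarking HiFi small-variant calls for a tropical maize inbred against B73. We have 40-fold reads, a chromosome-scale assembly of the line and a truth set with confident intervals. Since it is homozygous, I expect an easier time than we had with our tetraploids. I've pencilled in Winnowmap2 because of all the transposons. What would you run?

Begin with minimap2. Despite their parity in humans, Winnowmap2 tends toward lower F1 in divergent plants, although evidence is limited, so compare them.

Your inbred may also score worse than your tetraploids. Reads from DNA that B73 lacks align confidently to repeats inside your intervals, creating false SNVs. To check, simulate reads from your assembly at 10-fold and 30-fold. Retain those with over half their bases drawn from regions aligning one-to-one with B73, and call again. If precision rebounds relative to unfiltered reads and depth stops hurting, you have found the cause.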